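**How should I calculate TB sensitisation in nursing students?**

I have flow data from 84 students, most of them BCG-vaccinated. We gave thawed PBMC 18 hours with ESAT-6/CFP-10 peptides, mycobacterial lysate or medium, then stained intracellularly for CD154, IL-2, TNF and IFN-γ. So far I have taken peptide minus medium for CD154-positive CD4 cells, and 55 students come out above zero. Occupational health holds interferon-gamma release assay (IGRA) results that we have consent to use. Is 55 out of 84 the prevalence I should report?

**Best answer**

No, that figure could be far too high, and you cannot treat it as a lower bound either. CD154 can have substantial background after overnight culture. Subtracting one noisy value from another gives a positive answer about half the time even when nothing has happened, and non-specific activation pushes that higher. CD154 may also fail to rise with IGRA conversion, whereas your three cytokines typically start very low and climb clearly.

You can redo this from your existing files.

1. Plot the raw medium frequencies of all four markers to see their backgrounds.
2. Build a Boolean CD4 gate for IFN-γ OR TNF OR IL-2. This is the biggest improvement. Cells co-expressing CD154 stay in, while those with only CD154 get their own column.
3. Export positive and total CD4 counts for the peptide and medium wells. Fit MIMOSA, a Bayesian mixture model for such counts. If you cannot, use a one-sided Fisher's exact test per student, followed by Benjamini–Hochberg correction.
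4. Call a responder when the false discovery rate is at most 0.01 and the peptide frequency is at least threefold that in medium. For example, going from 0.02% to 0.10% meets the fold requirement, but going from 0.20% to 0.28% does not.
5. Divide responders by evaluable students. Examine memory or activation markers only in responders, as those percentages are not background-corrected.

Mention that this strict definition can miss around a tenth of long-standing IGRA positives and nearer a third of recent converters.

Then request those IGRA results. The CD154 warning rests on little evidence, and not every lab sees the problem, so check how well each readout separates your IGRA-positive and IGRA-negative students, especially across any conversions. Medium controls cannot establish that, and lysate cross-reacts with BCG and environmental mycobacteria. Describe leftover CD154-only responses as having unconfirmed specificity, since some could be real.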